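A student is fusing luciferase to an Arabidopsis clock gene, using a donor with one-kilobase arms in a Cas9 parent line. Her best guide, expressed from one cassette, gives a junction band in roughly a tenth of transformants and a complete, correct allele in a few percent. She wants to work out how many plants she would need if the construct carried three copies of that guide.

Most people would first assume that more guide means more breaks, and shrink the screen accordingly. Consider how the counts arise.

A break requires guide bound to Cas9. If Cas9 is already fully occupied, added guide cannot increase cutting. Repair then produces a detectable junction in a fraction j of plants, of which a fraction f carry the complete allele. Precise yield is therefore p = j × f.

Junction PCR measures only j. With an efficient guide, extra cassettes can leave j steady while f falls severalfold, perhaps because surplus complexes obstruct repair. She must therefore measure p directly, using primers outside both arms.

The chance that n plants contain no precise event is (1 − p)^n, approximately exp(−np). Setting this to 0.05 gives n ≈ 3/p. Any fall in p enlarges the screen by the same factor, so she should keep one cassette and reserve extras for poorly targeted loci.

These mechanisms are unproven, the data are sparse, and labs disagree. She can check by transforming both designs together and comparing precise counts with Fisher's exact test.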